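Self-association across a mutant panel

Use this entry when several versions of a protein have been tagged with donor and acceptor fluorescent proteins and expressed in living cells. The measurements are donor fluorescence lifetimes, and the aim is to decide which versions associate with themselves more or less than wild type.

A hasty analysis against the wild-type baseline can label an associating mutant as non-interacting. Distant mutations can come with donor lifetime shifts as large as FRET, even in normally functioning proteins.

1. Measure every variant with and without acceptor each session, because nobody knows how common these shifts are.
2. Match compartments and settings, so that the lifetimes are comparable.
3. Calculate E = 1 − τ(with acceptor)/τ(without acceptor) within each variant, using amplitude-weighted values. A borrowed reference that is too short understates transfer, and one that is too long overstates it.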